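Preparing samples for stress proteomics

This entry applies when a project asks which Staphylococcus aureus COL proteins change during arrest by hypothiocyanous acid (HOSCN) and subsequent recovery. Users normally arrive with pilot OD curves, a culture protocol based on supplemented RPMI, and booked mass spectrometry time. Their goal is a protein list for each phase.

1. Move the experiment to LB unless host-like conditions are essential. Low-thiol RPMI looks better for preserving HOSCN, yet even 250 µM scarcely delays COL there, leaving no arrest or recovery to sample. In LB, expect 135–250 µM to give a pause of one to two hours.

2. Prepare HOSCN fresh, remove the lactoperoxidase, and measure the concentration, so that cells receive one known pulse.

3. If RPMI is required, compare both media using the highest dose of a single batch. Arrest in LB alone points to the medium, while arrest in neither casts doubt on the stock. Cells that keep growing may still alter gene expression.

4. Titrate 0, 95, 135, 175, and 250 µM in triplicate at an OD540 of 0.5, with equal volumes. Density matters because cells detoxify HOSCN.

5. Record four hours of growth, so that you can place one harvest inside the pause and another after it.

6. Compare viable counts before and during arrest, because regrowth can conceal killing.

7. Retitrate for other strains, since this guidance rests on COL alone.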